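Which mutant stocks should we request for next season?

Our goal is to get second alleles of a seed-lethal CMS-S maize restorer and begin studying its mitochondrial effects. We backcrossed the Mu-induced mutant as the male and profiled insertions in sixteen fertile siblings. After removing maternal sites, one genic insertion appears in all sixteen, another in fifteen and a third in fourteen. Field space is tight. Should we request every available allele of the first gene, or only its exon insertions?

Families like yours are produced by a pollen selection that accepts any restorer, including one that has just arisen. Because disrupting many different genes restores CMS-S pollen, a sibling or two may lack your original mutation. Your perfect match could be a bystander, such as an insertion homozygous in the father. Request exon alleles for all three genes, and decide which deserve field space as follows.

1. Set the shortlist with exceptions in mind. At an independent exception rate e, the true insertion misses at least one of n plants with probability 1 − (1 − e)^n. For sixteen plants at an illustrative 4%, that is nearly half. Allow the fewest absences that bring binomial retention above 95%. Here that is two, so all three genes qualify. The real rate is uncertain, and your own genotyping should refine it.

2. Review the family records. If you add descendants of these plants, absences running through one branch may reflect a single inherited mutation and should count once. Use concordance to order the candidates without dropping the runners-up.

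3. Screen more backcross progeny, and verify missing insertions by PCR. Cross each exceptional plant, or its restored offspring, to a known CMS-S heterozygote for the original restorer. An ear of normal kernels indicates a nonallelic restorer and excuses the absence. An ear with about half defective kernels indicates allelism and weighs against that candidate.

4. Break up linkage. Put normal-cytoplasm nonrestorer pollen on a carrier, identify offspring recombinant between candidates, and check which have approximately 50% starch-filled grains. Physically distant insertions can still recombine infrequently.

5. Test the requested alleles of the best-supported gene. They should restore pollen in S cytoplasm and fail to complement your seed phenotype. Favor coding exons, because a 5′ untranslated region insertion may leave the gene working, making a negative result uninformative.

Begin the mitochondrial work once that confirmation is in hand.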